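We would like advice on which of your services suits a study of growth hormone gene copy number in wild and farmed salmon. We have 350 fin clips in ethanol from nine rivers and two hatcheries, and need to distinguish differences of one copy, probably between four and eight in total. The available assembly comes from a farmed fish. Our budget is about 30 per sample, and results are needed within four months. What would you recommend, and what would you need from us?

We would recommend droplet digital PCR, starting with a small validation pilot. Seven and eight copies differ by only 14%, which qPCR cannot resolve reliably but digital PCR usually can with good DNA. Your budget of about 10,500 should be workable for extraction, typing and some repeats, subject to a formal quote. Sequencing every fish deeply enough would probably exceed it.

The main design issue is that salmon have two growth hormone genes, GH1 and GH2, from an ancestral genome duplication, so four copies may simply be the baseline. We would count each separately, which also gives smaller numbers that are easier to distinguish. Each would be run against a reference confirmed as two-copy, using restriction-digested DNA to separate tandem copies. Because a variant under a primer could make wild fish appear to have fewer copies than farmed ones, we would check the sites against available wild sequence data or sequence them in a few of your fish.

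The pilot would cover about 33 fish, three per source, in duplicate with alternative target and reference assays. We would proceed if the results cluster near whole numbers and the assays agree. Allow roughly six weeks for design and piloting, six for the main run with populations mixed across plates, and the remainder for repeats and reporting. If the counts stay ambiguous, or you need to know how the copies are arranged, long-read sequencing of a few fish is the next step, costed separately and best done on fresh or flash-frozen tissue.

Please send the species, assembly accession, any evidence for the four to eight range, and a sample sheet giving source, collection date, and sex, ploidy and family where known. Flag possible farm escapees and especially triploids, whose ratios can look diploid. We would need about 10 to 20 mg of each fin in fresh 95% ethanol, in labelled screw-cap tubes. Include your oldest clips in the pilot, so that any DNA quality problems show up early.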